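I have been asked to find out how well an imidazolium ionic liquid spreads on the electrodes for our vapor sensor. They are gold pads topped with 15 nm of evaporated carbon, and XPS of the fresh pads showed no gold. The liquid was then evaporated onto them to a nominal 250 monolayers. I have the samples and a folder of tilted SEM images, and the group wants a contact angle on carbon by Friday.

That XPS predates the liquid, which can lift or displace evaporated carbon. My droplets could be sitting on gold. On indium tin oxide, 20 nm of carbon can open by roughly 100–200 monolayers, depending on the liquid, so I need to find the limit for gold myself. I'll inspect between droplets at 20,000–100,000× for gold grains and retracted carbon, using undosed pads for reference, then check suspect patches by AFM for steps near 15 nm. If the coating has opened, I'll repeat at lower doses and quote an angle only where it survives.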